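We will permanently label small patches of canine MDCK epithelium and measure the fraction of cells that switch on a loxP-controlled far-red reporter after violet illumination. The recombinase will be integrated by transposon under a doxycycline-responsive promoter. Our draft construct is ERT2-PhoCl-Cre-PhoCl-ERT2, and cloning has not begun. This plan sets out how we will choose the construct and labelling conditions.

**Construct.** We will replace the draft with Cre-PhoCl-ERT2-linker-ERT2, using full-length Cre, a free N-terminus and a glycine-serine linker of about seven residues. In stable, inducible cells, Cre caged at both ends can photoconvert without recombining, possibly because each molecule needs two cleavages. A lone ERT2 leaks heavily, whereas the tandem pair improves retention and leaves in one cut. Evidence for this choice is limited, so we will verify it in MDCK.

**Calibration.** Cells will be sorted by induced green fluorescence before receiving the reporter. Low and high expressers will get 2-10 nM doxycycline for 24 hours, since stronger expression increases leak. Directly after washout, we will begin three 30-second exposures, four hours apart, at 405 nm and 0.5 mW/mm².

**Endpoint.** On day six, we will count reporter-positive cells in untreated (U), light-only, doxycycline-only (D) and doubly treated (B) cultures. Red PhoCl fluorescence will serve only to check exposure.

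**Decision.** We will adopt the condition with the highest (B − U)/(D − U) that labels enough cells, expecting some background.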